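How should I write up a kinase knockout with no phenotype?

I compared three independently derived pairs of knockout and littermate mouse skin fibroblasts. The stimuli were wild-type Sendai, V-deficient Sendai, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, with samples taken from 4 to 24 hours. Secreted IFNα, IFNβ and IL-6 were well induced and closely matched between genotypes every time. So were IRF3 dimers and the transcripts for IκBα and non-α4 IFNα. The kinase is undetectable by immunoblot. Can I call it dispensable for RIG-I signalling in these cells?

The usual first move is to compare the genotypes, show the uncertainty and report that the protein is not required. Here that is the right move.

It goes wrong when the conclusion rests on interferon induced by wild-type Sendai alone. That virus can produce a strong, equal response even though a partial contributor is missing. The evidence comes from one adaptor in mouse fibroblasts, so nobody knows how often this happens. Your result, however, also holds with an antagonist-deficient strain, a different virus and RNA free of viral proteins, across readouts for NF-κB, IRF7 and IRF3. You can proceed with an ordinary analysis.

1. Treat each independently derived pair as one biological replicate. Average technical wells first, so that they do not inflate your sample size.

2. Confirm that the cytokine readings fell within the standard curves, and show the mock-treated values so that readers can see the induction.

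3. For each stimulus, readout and time, calculate the log of the knockout-to-control ratio within each pair. Take the mean and its 95% confidence interval, then convert back to ratios. The intervals show how large a reduction you can exclude, which a non-significant P value does not.

4. Plot the complete time courses with the individual pairs visible. Give interferon and the NF-κB readouts their own panels, and include the immunoblot that confirms the knockout.

5. List the strains, doses and sampling times, and write: "The kinase was dispensable for RIG-I-induced interferon and NF-κB responses in mouse skin fibroblasts under the conditions tested."

Add a sentence noting that a related kinase could compensate and that other cell types may differ. There is no defect to rescue, so an add-back is unnecessary, and you have no reason to delay the paper while you look for further viruses.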